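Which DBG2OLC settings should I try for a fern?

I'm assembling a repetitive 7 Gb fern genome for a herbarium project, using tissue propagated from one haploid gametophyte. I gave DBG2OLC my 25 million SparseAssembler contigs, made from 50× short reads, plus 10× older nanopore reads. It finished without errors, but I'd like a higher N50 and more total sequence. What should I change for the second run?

What stands out is that all 25 million contigs went in. They serve as overlap anchors, and in your fern many will be collapsed repeats that connect unrelated reads, or unhelpful scraps.

Before tuning anything, graph their depth against length. Long contigs will mark a single-copy stripe. Keep that stripe, initially 50–150% of its central depth, and remove anything under 300 bp. Rerun with `LD 0` and otherwise unchanged settings.

Most contigs will go, but their sequence survives in the nanopore reads, so both numbers can improve. Gains are uncertain, so compare with your first run, BUSCO included.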